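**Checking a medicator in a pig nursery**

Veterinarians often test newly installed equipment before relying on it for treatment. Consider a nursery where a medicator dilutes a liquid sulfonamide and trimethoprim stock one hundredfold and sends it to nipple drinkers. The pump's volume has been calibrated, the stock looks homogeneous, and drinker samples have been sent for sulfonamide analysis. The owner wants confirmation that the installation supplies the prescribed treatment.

The telling detail is the hundredfold stock, which must carry poorly soluble trimethoprim at high concentration. A satisfactory sulfonamide result cannot vouch for it. Trimethoprim can reach drinkers at under a tenth of target while its partner arrives normally, despite fresh, homogeneous-looking stock and organic diluent.

Assay both drugs at several nipples throughout a stock's working life, and divide each concentration by its own target. Approve delivery only if both approach target once the lines have filled. The evidence comes from lamb housing and is limited, so each nursery needs its own measurements.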